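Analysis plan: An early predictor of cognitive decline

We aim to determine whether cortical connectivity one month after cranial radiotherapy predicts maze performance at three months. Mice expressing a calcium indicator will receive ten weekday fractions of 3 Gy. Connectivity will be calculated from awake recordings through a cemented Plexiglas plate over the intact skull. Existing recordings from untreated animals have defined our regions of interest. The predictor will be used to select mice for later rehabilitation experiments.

The conventional predictor is each animal's change from baseline, but this requires a window to be present during treatment, when X-rays can reduce its clarity. Noisier recordings pull correlations toward zero and resemble disconnection. Subtracting sham values cannot remove this bias, because sham windows are never exposed.

We will therefore irradiate before any window surgery and use a separate unirradiated cohort as the reference. Age-matched mice will be randomized to treatment or anesthesia alone. Both arms will receive windows about 7–14 days after the last fraction, an unvalidated interval that depends on scalp condition and weight. Recovery and a week of head-fixation training will precede imaging around day 28.

After hemoglobin correction, we will express each mouse's connectivity relative to the concurrent sham mean and regress maze performance on that score, including treatment arm as a covariate. Animals irradiated with an implant will not enter the model.

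The optical concern is preliminary and unquantified. We will compare raw brightness, reflectance, and vessel definition between arms at identical settings before fitting anything.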